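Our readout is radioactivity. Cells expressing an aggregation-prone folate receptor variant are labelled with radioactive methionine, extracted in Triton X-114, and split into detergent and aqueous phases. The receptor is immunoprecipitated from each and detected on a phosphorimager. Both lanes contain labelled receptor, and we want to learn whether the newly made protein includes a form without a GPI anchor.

Start with what places a molecule in each lane. An anchor draws protein into detergent only when accessible, and aggregates probably bury it. Ignoring carryover:

aqueous signal = unanchored protein + masked anchored protein.

No detector can distinguish these terms, and the second can be substantial. To minimize it, unfold everything before partitioning: mix 120 µL lysate with 120 µL of 6 M guanidine hydrochloride for 45 minutes at room temperature.

Detergent entry shows only hydrophobicity, so identifying the anchor requires cleavage by phosphatidylinositol-specific phospholipase C (PIPLC). Adding 150 µL of 2% and 1,000 µL of 0.1% Triton X-114 in PBS gives:

3 M × 240/1,390 ≈ 0.5 M guanidine.

That can still prevent cleavage. Separate at 37°C, remove the aqueous layer, and redissolve the 50 µL detergent phase in 550 µL cold 0.1% buffer:

0.5 M × 50/600 ≈ 0.04 M.

Now incubate with and without PIPLC, separate, and look for enzyme-dependent loss from detergent. Support for this approach is narrow and qualitative, so check cleavage of a known anchored protein and antibody recovery after denaturation.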